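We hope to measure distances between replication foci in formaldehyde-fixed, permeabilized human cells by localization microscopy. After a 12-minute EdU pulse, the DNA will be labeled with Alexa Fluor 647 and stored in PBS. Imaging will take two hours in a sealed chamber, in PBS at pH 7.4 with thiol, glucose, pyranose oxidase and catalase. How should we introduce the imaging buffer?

A solution change just before measuring distances is worth examining, because fixed specimens can still change size. In the acid method used with YOYO-1, a sudden drop to about pH 3.6 takes roughly 40% off nuclear volume, for reasons unknown, so that method lowers the pH over hours.

That effect requires acidification, and you have none. Your buffer starts at the pH of the storage PBS, and pyranose oxidase, unlike glucose oxidase, removes oxygen without making acid. Your dye blinks in thiol at this pH, so there is no reason to lower it.

An ordinary exchange is right. Draw off the PBS, fill the chamber with imaging buffer, seal it and start recording. Report the distances as measured, with no shrinkage factor.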